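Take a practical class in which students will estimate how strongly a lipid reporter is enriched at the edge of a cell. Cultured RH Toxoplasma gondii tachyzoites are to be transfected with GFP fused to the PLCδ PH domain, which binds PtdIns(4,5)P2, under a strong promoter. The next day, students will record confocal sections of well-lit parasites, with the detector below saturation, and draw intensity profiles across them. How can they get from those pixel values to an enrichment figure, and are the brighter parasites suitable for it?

Start with how a pixel gets its value. The reading I is a background B plus a term proportional to the local probe concentration C, so I = B + kC, where k depends on the fluorophore and microscope.

At the cell edge, the signal comes from membrane-bound probe along with some free probe. In an empty stretch of cytoplasm, it comes mainly from free probe. Subtracting B from both readings and dividing cancels k:

E = (I at edge − B) / (I in cytoplasm − B).

Treating E as a description of a normal cell requires one more premise, which is that the probe has not built the structure being measured. That premise fails in cultured RH tachyzoites for P4M and FAPP1-PH, two tight binders of a different lipid, PtdIns4P. At high levels they often cause small vesicles carrying dense granule secretory cargo to gather in an apical spot. Choosing bright cells then means choosing altered cells, and one has to compare staining for the cargo protein GRA3 across bright, dim and untransfected parasites.

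The class, however, is using the PLCδ domain. It recognizes PtdIns(4,5)P2 and does not cluster that cargo in RH tachyzoites. The reason for the extra comparison is missing, and the ordinary procedure follows directly.

1. Choose clearly fluorescent parasites that are in focus through their middle.
2. Measure B in a nearby area without parasites.
3. Draw a line across each cell, avoiding edges that touch a neighbour, where two membranes would add together.
4. Read the edge peak and the cytoplasmic average, and calculate E.
5. Average within each vacuole, since the parasites sharing that compartment are siblings, and then summarize across vacuoles.

An E above 1 indicates enrichment of the probe at the edge. A good signal keeps the denominator clear of the noise, so the students should use the brighter parasites as planned.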